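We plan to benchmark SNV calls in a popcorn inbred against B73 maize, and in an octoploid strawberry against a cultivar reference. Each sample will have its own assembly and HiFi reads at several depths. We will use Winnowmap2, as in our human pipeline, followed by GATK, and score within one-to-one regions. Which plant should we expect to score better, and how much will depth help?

Consider how much unremarkable material each analysis could misread as a difference. When there is a great deal, even infrequent errors can overwhelm the true signal while passing every filter. Virologists see this in artificial bloodmeals, where base changes probably caused by oxidation masquerade as rare viral variants.

Your source of false differences is repetitive sequence that the reference lacks, and maize has far more repeats than strawberry. Reads from it get placed on related copies, inside scored regions and even at mapping quality 60. So the diploid could do worse at detecting SNVs, but its ranking against an octoploid has to be measured. Maize SNV precision can fall below half and worsen with depth, while octoploid strawberry may gain from depth but risks dosage errors and confusion between subgenomes, so score detection and genotyping separately. Missing reference sequence can cost more than polyploidy.

Also expect Winnowmap2 to give lower F1 than minimap2, despite their equal performance in humans. Make minimap2 your starting point but run both, because the plant evidence is slim and its truth sets may favour minimap2. To test the explanation for poor precision, simulate reads from each assembly at roughly 10-fold and 30-fold coverage, and repeat the analysis using only reads with most of their bases from one-to-one regions. If it holds, maize precision should rise relative to the unfiltered run, and depth should stop hurting.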